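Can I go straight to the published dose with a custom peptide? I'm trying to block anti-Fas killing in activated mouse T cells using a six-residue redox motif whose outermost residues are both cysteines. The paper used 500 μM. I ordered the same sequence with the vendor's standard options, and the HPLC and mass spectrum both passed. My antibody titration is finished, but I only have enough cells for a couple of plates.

Check the ends first. Standard synthesis leaves them free, shown as H- and -OH on your certificate, while the paper's methods may specify Ac- and -NH2. With terminal cysteines, the capped version can protect while the uncapped version severely damages cells. If yours is uncapped, assume 500 μM will hurt until shown otherwise, and reorder it acetylated and amidated. The evidence is limited and no threshold is known, so spend one plate on peptide alone at 10 to 600 μM. Attempt rescue only at doses retaining about 90% of untreated viability or more.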